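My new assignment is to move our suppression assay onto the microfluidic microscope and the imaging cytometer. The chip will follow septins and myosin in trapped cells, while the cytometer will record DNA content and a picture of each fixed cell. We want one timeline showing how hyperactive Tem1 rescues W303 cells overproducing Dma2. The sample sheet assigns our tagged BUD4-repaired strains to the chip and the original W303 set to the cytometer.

The BUD4 allele changes between instruments on that sheet. A merged timeline would take constriction from cells with full-length Bud4 and division from cells with truncated Bud4. With this suppressor, repaired cells can clear septins and constrict yet fail to divide on time, so the timeline could show a complete rescue that never happened on the chip. Better instruments cannot correct that.

I will rewrite the sheet around eight identically tagged strains: control, excess Dma2, hyperactive Tem1 and both, with each allele. Every strain goes through the cytometer and onto spot plates. Galactose goes in 30 minutes ahead of G1 release, and sampling runs into the next cycle. I must not gate out joined cell bodies as clumps, since those may be my 4C failures.

Six chambers will hold the repaired four and the two truncated overproducers, imaged every two minutes. I will log septin splitting, clearance or persistence, then constriction and rebudding.

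Provided the defect appears with both alleles, I will draw two timelines, each separating clearance, constriction and return to 1C, with growth reported alongside.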